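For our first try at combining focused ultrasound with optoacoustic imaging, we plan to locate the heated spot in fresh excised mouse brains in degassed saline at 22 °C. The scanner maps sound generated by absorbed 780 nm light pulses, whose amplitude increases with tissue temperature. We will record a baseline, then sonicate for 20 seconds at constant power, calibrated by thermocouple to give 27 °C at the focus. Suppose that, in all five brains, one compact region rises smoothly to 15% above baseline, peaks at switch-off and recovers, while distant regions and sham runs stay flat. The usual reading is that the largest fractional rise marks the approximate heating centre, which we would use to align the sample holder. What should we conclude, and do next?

The question is whether anything between the light pulse and the ratio image could move the apparent maximum away from the heating centre.

Light at 780 nm enters the brain and is absorbed largely by residual haemoglobin. Both illumination and blood content are uneven, so the largest absolute change might merely mark a vessel. Dividing by baseline cancels those fixed factors. Ratios can be noisy where the baseline is weak, but noise would not produce one compact, smoothly rising region in all five brains.

The absorbed energy then becomes pressure, with an efficiency that in watery tissue is known to rise by roughly 3 to 4% per degree near room temperature. A 5 °C increase predicts about 15 to 20%, matching the observation. The absorber itself could change through coagulation or altered oxygenation, but 27 °C is far too cool to coagulate tissue. Recovery and flat shams argue against progressive deoxygenation or blood washout, and any reversible optical response to warming would still lie at the heated site.

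The ultrasound also pushes on the tissue and may reach the detectors directly. Elastic displacement and interference should appear and vanish quickly with the drive, while cavitation would be erratic and is discouraged by degassing. A gradual rise that peaks at switch-off and then recovers fits stored heat much better.

During the 20 seconds, heat spreads a few millimetres, an appreciable distance in a mouse brain. With no perfusion to carry it in one direction, this mainly broadens the spot. Cooling by saline could nudge a superficial maximum inward, but that would still be the real temperature maximum. On the outward path, warming changes sound speed by under 1%, shifting the image by only tens of micrometres.

None of these alternatives threatens approximate localization. It can be concluded with good confidence that the region reflects reversible heating and that its largest fractional rise marks the approximate heating centre. The next step is to align the sample holder to that position and proceed, with no additional control.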